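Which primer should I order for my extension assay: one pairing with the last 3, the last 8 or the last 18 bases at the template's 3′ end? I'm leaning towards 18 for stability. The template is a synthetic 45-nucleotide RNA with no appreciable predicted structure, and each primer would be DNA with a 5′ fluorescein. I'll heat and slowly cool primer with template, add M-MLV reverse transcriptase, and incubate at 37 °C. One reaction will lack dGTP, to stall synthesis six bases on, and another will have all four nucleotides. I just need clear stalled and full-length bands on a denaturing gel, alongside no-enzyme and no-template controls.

An 18-base primer on the 3′ end of this template leaves 27 bases to copy, with its own 3′ end pointing the right way for extension. A stall six bases on gives a labelled 24-mer, and complete extension gives a 45-mer. Both separate easily from unused primer on a 15–20% denaturing polyacrylamide gel, and the fluorescein affects all three similarly.

If those bands appeared, could they be something else? The RNA might fold back and prime itself, but it has little predicted structure, and such products would carry no label. Extension of the primer on itself would show in the no-template control, while fluorescent impurities would show without enzyme. A natural pause could resemble the stall, but it would also appear with all four nucleotides. Reverse transcriptase may add an untemplated base or read slightly past the missing nucleotide, though neither is likely to obscure products 21 bases apart.

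What would leave only unextended primer? Poor annealing is the obvious candidate, and here length matters. Three base pairs will not form a stable duplex at 37 °C, and eight would be marginal and strongly dependent on sequence. An 18-base hybrid of ordinary composition should hold comfortably, particularly after heating and slow cooling on an unstructured template.

Does the longer hybrid carry a cost? It is a substrate for the RNase H activity of M-MLV, but that activity is comparatively weak, and primers of this length are routine with this enzyme. Cleavage behind the growing end also leaves the labelled DNA intact, and that is the strand you are reading. Nor is there a reason to prefer a short primer to mimic natural initiation, since you only need two clear products.

The stall itself is set by the first template C beyond the primer, so your six-base extension corresponds to a C at position 25 from the template's 3′ end, with none at positions 19 to 24. Any C beneath the primer is irrelevant.

Order the 5′-fluorescein 18-mer, as the reverse complement of the last 18 bases, and run the assay as you have planned.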